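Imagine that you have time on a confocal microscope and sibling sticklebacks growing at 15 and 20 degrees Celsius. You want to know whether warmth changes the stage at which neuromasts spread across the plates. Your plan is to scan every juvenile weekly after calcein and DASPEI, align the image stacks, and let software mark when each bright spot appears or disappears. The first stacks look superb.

Now, what does the software do with a neuromast that took up no dye? It calls it absent, however good your microscope is. And sticklebacks given DASPEI again and again are reported to stain unpredictably. Treating both tanks alike won't cancel the error, because slower fish reach each stage with more exposures behind them.

So divide the work at each temperature. One set of fish tells you about bone: ten minutes in 0.2% calcein, two washes and a scan, every week, with no DASPEI. A larger set tells you about neuromasts. Take a few new animals each week, give them calcein, and a day or two afterwards give fifteen minutes in 0.025% DASPEI. Rinse them, scan them once and retire them. Then plot the fraction of segments with off-midline neuromasts against plate count for each temperature.

Do you still want individual tracks? The warning is anecdotal and labs disagree, so test it. At both temperatures, for the entire schedule, confirm that restained fish show as many neuromasts as equally developed siblings on their first exposure.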